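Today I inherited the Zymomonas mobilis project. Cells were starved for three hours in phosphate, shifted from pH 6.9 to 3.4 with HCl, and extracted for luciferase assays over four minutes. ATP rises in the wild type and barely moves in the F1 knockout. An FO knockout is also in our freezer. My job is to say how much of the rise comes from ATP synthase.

A quick subtraction would award the synthase the entire rise, and that could be too much. A starved F1 knockout may also be poor at substrate-level phosphorylation, so it could stay flat whichever route the wild type uses. Cells without FO can ferment normally and still gain some ATP after acid. Neither behaviour is well understood, so I need to test our own strains.

I'll thaw the FO knockout and check both mutants for leftover wild-type alleles, since Zymomonas is polyploid. All three strains will grow near pH 6 with equal aeration. After starvation, I'll divide each suspension into portions for HCl, a mock addition and 5 mM glucose.

Working in ATP per biomass, I'll calculate R as the change from time zero after a pulse minus the change after the mock. Glucose gets read first, because it decides which subtraction is allowed. A knockout far below wild type there cannot be my background. For one that responds normally, acid R(wild type) − R(knockout) is my provisional synthase contribution, and its own rise goes down as unexplained. Should both fail, I'll leave the share unquantified.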